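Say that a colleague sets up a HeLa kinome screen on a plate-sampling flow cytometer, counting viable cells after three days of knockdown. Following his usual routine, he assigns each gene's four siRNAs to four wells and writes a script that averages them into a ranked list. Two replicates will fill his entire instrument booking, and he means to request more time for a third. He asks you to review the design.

Averaging separate wells is customary, but it may quadruple his cytometer time without improving the ranking. Pools of four can agree just as well with independent siRNAs. As this doesn't hold in every lab, he should run a plateful of random genes both ways in duplicate, correlate each format with another vendor's averaged siRNAs, and bootstrap the difference across genes. If that rules out an important loss, he should screen pools twice. Sequences differ more than repeats do, so the freed hours should go to testing his top genes with new siRNAs.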